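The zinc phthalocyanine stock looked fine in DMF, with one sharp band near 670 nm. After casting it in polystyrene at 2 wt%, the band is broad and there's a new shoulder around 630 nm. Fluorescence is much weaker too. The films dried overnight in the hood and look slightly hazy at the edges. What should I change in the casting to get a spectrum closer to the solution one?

Lower the loading to 0.1 to 0.2 wt% and dry the films faster. The 630 nm shoulder and weak fluorescence indicate stacked aggregates, which slow drying encourages.

- Spin coat or blade coat thin layers from THF or toluene, filtering through 0.2 µm PTFE first. Minimize DMF, which lingers and absorbs water, possibly explaining the haze.
- Add about 1% pyridine to the casting solution, since it binds zinc and hinders stacking.
- If you need high loading, switch to tetra-tert-butyl zinc phthalocyanine or try PMMA.

Cast 0.1, 0.5 and 2 wt% together and keep the highest loading whose 630/670 absorbance ratio stays near the solution value. Recover absorbance by making the film thicker. A small band near 605 nm and a shift of a few nanometres are normal.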